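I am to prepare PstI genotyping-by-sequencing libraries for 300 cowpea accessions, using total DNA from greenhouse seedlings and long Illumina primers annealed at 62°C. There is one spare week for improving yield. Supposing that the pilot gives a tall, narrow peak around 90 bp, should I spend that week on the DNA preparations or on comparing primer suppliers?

Shopping for primers would mean trusting one coordinate to tell me what a molecule is. Unrelated things can migrate together, and we tend to see only the one we anticipated. One antibody against the protein RUFY1 gives a band just where its short form belongs, yet the band survives RUFY1 depletion because it is another protein.

Here I anticipate primer dimer, but the tube also holds organelle genomes. If they seed the peak, new primers would waste my week. In common bean, a similar product probably arises from partial priming on mitochondrial DNA. For cowpea that is only a suspicion.

I'll start with the DNA, taking total, nuclear, mitochondrial, chloroplast and lambda templates, plus water, through the protocol. A peak with water or lambda would implicate reagents. If only total and mitochondrial DNA give it, I'll try the bean remedy: pellet nuclei from 0.5% Triton X-100 buffer before extraction, and use two-step PCR with annealing at 72°C, checking traces before size selection.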